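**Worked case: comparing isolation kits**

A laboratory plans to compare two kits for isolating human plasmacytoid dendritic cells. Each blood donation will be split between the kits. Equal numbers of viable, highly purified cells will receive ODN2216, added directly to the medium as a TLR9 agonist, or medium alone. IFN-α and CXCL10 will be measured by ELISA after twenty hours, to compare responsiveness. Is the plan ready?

Differences between donors cannot favour either kit, because every donation goes through both.

The pairing of G-rich DNA with secreted readouts recalls a harder problem, in which one surviving product conceals a general halt in synthesis. In monocytes, lipofected DNA of this kind can silence translation, including that of interferon, while CXCL10 escapes. There, interferon loss with preserved mRNA calls for direct translation measurements, however normal CXCL10 looks.

That confusion requires the DNA to suppress interferon production. The present experiment measures TLR-driven interferon from plasmacytoid dendritic cells, a response that is not suppressed, and for which ODN2216 is a standard inducer.

The plan can run as written. Culture duplicate wells, dilute the supernatants into each assay's range, subtract the medium-only values, and compare the kits within each donor.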